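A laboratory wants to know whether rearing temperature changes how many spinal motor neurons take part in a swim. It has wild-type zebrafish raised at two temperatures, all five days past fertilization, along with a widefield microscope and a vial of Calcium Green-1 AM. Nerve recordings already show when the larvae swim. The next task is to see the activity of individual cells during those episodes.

The usual approach is to clear away muscle so that dye can reach the nerves or cord. This risks cutting the motor axons thought to take up the dye, and opening the cord may label interneurons. Removing only the skin is enough.

Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's solution. Under 0.02% tricaine, peel the midbody skin from both sides. Bathe the intact muscle for a full hour in darkness, since shorter exposure may leave somata dim. Wash thoroughly, paralyze with 0.1 mM α-bungarotoxin, and rinse out the anesthetic. Image at about 20 Hz while recording from a motor nerve.

Expect most local motor neurons to load, with little sensory labeling. Evidence for this selectivity is limited and comes from a substitute dye, Rhod-2 AM. Check it at both rearing temperatures by loading Rhod-2 identically into larvae with GFP-labeled motor neurons, then counting GFP cells that contain dye and dyed cells that lack GFP.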